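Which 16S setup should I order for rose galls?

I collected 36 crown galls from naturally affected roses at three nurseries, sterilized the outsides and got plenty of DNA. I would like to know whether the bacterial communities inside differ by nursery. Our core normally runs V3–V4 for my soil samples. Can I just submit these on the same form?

Best answer: Hold off, or you may pay mostly for rose chloroplast and mitochondrial reads. Send a few extracts through 799F/1193R, a V5–V7 pair that discriminates against chloroplasts, and gel-purify the bacterial band to drop the larger mitochondrial one. Then actually sequence them. People have mixed luck: poplar can come out almost free of host, while tomato galls can stay above 90%, and a gel won't tell you which you have.

If you still get mostly rose, see which organelles are responsible and order blocking oligos identical to stretches of their small-subunit rRNA genes, with poor matches to bacteria. Ask for 3′ C3 spacers so they can't prime, and aim for melting temperatures above your primers'. Add them to the first PCR at five to ten times the primer concentration, then adjust that alongside annealing temperature. Keep the gel step.

A mitochondrial blocker alone can do for wheat leaves, but galls may need both, which can buy around twenty times the bacterial share. Even then, budget for a host majority. Try about three extracts with and without blockers, plus a blank, to check the gain and spot disappearing taxa.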